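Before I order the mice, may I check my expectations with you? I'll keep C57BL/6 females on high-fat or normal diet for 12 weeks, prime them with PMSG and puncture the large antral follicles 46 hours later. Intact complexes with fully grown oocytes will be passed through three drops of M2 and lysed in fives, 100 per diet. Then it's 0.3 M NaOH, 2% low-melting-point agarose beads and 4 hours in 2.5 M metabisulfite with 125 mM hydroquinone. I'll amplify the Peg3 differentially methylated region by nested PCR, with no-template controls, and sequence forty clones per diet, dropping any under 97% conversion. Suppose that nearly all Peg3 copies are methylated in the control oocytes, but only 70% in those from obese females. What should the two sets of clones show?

Let's follow what actually goes into the tube. PMSG grows the follicles, and at 46 hours, without hCG, each oocyte sits inside a compact cumulus. Puncture releases that whole complex. Three drops of M2 rinse away loose granulosa cells, but M2 is a gentle handling medium and leaves the attached cumulus in place. So we lyse those cells too.

Now we count copies. Each oocyte has four copies of Peg3. Its cumulus has roughly a thousand cells or more, each with one methylated maternal copy and one unmethylated paternal copy. That gives us four oocyte copies against about two thousand somatic ones, or roughly 0.2%. Dropping oocyte methylation from 100% to 70% moves the total by only about 0.06 percentage points.

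Does anything downstream help? NaOH denatures both kinds of DNA, agarose traps both, and bisulfite, protected by hydroquinone, converts and fragments both. Nested PCR may skew the allele balance, but it cannot favour oocyte DNA. Cumulus clones will pass our 97% conversion filter, and our no-template controls will stay clean.

So we should expect both diets to give about twenty methylated and twenty unmethylated clones, with sampling scatter and probably no oocyte clone at all. The real difference would be invisible. Before lysis, we need to strip the cumulus by repeated passage through a fine pipette, inspect every oocyte, and ideally remove the zona with acid Tyrode's. We can check purity with H19, which should be unmethylated in oocytes. Then we would expect nearly forty methylated clones in controls and about twenty-eight in the obese group.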